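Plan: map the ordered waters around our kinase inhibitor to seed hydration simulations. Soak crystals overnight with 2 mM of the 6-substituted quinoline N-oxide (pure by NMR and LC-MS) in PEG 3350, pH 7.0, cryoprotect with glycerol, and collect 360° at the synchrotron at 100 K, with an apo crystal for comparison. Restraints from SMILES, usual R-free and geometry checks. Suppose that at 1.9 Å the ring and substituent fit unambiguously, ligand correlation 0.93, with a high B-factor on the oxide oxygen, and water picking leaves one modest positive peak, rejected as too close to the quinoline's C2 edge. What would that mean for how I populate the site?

A correlation of 0.93 tells me that most of the ligand is right, but it would barely register one misplaced oxygen. The oxide oxygen is bonded directly to a rigid, well-ordered ring and has little freedom to move independently, so its high B-factor may really mean low occupancy. I would then have too little density at one position and unexplained density beside the next atom.

A partly occupied water could sit there whenever the ligand is absent, and my apo structure will help judge that, but it would not explain the weak oxygen. A flipped ring seems unlikely because the 6-substituent fixes the pose, and the nearest equivalent fit would put the oxygen towards C4. X-ray reduction of the N–O bond is credible over 360°, although simple oxygen loss would leave the new peak unexplained.

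Photochemistry could account for both observations. Quinoline N-oxides rearrange under near-ultraviolet light, especially in water, to quinolin-2-ones, moving oxygen from N1 to C2 while leaving the ring outline and substituent intact. My overnight aqueous soak has no stated light protection. The purity checks describe the starting material, and the product has the same mass. At 2 mM, even slight conversion could matter if the lactam binds better, which is plausible given that its NH and carbonyl suit a kinase hinge. The rejected peak could therefore be a ligand atom, and simulating the wrong isomer would put an acceptor where a donor belongs and distort the surrounding waters.

I think a mixture containing the quinolinone is the leading explanation, though one modest peak cannot prove it. I will place no water there and hold off seeding the neighbouring network. First I will inspect an omit map for an in-plane peak about 1.25 Å from C2, refining the two isomers with linked occupancies if it fits. Then I will repeat the soak with fresh compound in the dark, collecting at low dose, and populate the N-oxide site from that structure.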